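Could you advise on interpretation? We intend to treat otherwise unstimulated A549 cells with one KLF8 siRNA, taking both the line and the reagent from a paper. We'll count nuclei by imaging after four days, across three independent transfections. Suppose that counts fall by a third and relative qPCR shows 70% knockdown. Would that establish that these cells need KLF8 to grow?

Growth assays often raise fears of metabolic dye artefacts, but you are counting nuclei directly. The weak link is that neither a citation nor a percentage tells you how much target you began with. Where there is almost none, an inhibitor's side effects remain, and a normalised measurement can make them look specific.

Baseline KLF8 mRNA in A549 is close to zero, below one part per million, even though knockdown has been published. Your 70% could be the difference between two traces, and the lost growth would probably be off-target. It wouldn't establish a requirement.

Pick the model first, from vehicle or untreated samples in several unrelated RNA-seq studies, avoiding lines that stay below one part per million. Proceed only when your stock shows clear expression by raw Ct against the housekeeping gene TBP, and by a validated antibody. In that line, claim a requirement once you have protein loss, agreement between independent siRNAs, and rescue by an siRNA-resistant construct.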